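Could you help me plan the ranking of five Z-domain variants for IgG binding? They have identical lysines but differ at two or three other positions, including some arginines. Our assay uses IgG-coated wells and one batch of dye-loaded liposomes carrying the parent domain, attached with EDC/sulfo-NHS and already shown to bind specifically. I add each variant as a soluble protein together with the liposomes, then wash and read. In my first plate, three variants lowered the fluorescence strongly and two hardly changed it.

Most people would start by running competition curves and comparing their midpoints, and that is the right plan here.

EDC chemistry becomes a concern when each variant is separately coupled to liposomes. Substitutions may then change loading or orientation even with the lysines conserved, so a common attachment site is needed. Your variants, however, stay in solution. The only coupled protein is the validated parent, and every well receives the same batch, so there is no reason to retag anything.

1. Measure each variant's concentration and check for aggregation, since errors in the amount of available protein shift the curves directly.
2. Coat all wells with the same IgG solution and block them. Choose a liposome dose that gives a clear signal well below saturation.
3. Prepare about ten threefold dilutions of each variant in triplicate. Include soluble parent on every plate as the reference.
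4. Add controls with no competitor, with an unrelated protein as competitor, and with blocker in place of IgG.
5. Mix the competitors with the liposomes, add them to the wells and incubate for the same time throughout. Wash identically, lyse and read.
6. Subtract the blocker-only background and divide by the corrected signal without competitor. Fit the remaining fraction to 1 / (1 + (c / IC50)^h), where c is competitor concentration and h is the slope factor.
7. Repeat on another day with fresh dilutions, and report each IC50 divided by the parent's. If a curve never falls to half, report its IC50 as above the highest concentration tested.

A larger ratio means weaker competition. Avoid calling these values dissociation constants, because they depend on the assay conditions and the multivalent liposomes. If your two poor competitors remain poor, you can conclude that they bind that site on IgG more weakly.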